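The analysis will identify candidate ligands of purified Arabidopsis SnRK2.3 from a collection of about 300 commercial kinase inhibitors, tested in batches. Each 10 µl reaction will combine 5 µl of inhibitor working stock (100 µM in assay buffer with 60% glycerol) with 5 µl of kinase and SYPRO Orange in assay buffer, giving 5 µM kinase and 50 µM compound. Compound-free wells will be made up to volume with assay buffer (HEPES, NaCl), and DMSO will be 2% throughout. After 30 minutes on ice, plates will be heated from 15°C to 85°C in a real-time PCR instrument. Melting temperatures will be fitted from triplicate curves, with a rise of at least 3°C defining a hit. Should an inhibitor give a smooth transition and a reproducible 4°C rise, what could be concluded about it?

Consider what the kinase experiences in each well. With inhibitor, it is mixed into an equal volume of 60% glycerol, so it spends the incubation and the entire heating ramp in 30% glycerol. In compound-free wells it has matching DMSO but none of that glycerol. Glycerol favours compact, folded protein, and at 30% it commonly raises melting temperatures by several degrees. That is enough to produce your whole shift, smoothly and reproducibly, without any binding.

A compound could also disturb the dye or stabilise protein nonspecifically. Those effects would be confined to particular compounds and often distort the curve, so they are much less likely explanations than a stabiliser present in every test well.

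You therefore could not call this inhibitor a ligand from its 4°C rise. I expect most of the collection to shift upwards, with many inactive compounds potentially passing your threshold. Make the controls with 5 µl of the same 60% glycerol buffer, keeping final DMSO at 2%, or remove glycerol from the stocks. For plates already run, each batch's median compound well provides a provisional baseline. Only a rise of at least 3°C above matched vehicle should advance to dose-response and kinase assays.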